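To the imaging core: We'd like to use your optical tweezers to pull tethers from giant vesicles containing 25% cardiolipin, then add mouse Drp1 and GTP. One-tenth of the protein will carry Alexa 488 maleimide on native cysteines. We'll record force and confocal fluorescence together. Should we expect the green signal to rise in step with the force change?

The trap will feel all of your protein, but the detector will see only a chemically altered tenth. If alteration inactivates a molecule, the remainder can still produce a convincing mechanical response. You might therefore get force changes with little fluorescence, and wrongly infer that remodeling precedes assembly.

We can only suspect this for your mouse construct. In human isoform 3, that dye can abolish lipid-stimulated GTPase activity and sometimes binding, though labs' findings with Drp1 probes are inconsistent.

Before booking, please test the conjugate on its own. Confirm that it remains on cardiolipin tubes after ten minutes and a wash. Then measure its GTPase rate at 1 µM, with and without liposomes (100 µM lipid), next to wild type. A ratio near one disqualifies it. In that case, try a C-terminal mEGFP fusion and, if it clears both tests, bring it mixed equally with unlabeled protein.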